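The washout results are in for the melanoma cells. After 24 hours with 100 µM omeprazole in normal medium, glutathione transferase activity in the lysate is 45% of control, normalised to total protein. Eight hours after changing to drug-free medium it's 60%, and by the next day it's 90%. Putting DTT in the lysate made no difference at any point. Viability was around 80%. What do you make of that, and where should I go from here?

This looks most like lasting inactivation, with recovery through new enzyme synthesis. DTT's failure argues against omeprazole's usual disulfide, but a non-reducible adduct or simply less GST protein would fit. At neutral pH, omeprazole can leave a DTT-resistant cap on cysteine, probably a thioether to its benzimidazole half, though that needs checking for GST. Regrowth of healthier cells could contribute to the recovery.

- Repeat the washout with and without cycloheximide (about 10 µg/mL), including matched vehicle controls and cell counts. Blocked recovery supports replacement, while continued recovery suggests reversal.
- Blot for GSTP1, usually melanoma's main isoform, at 0, 8 and 24 hours. Normal abundance with low activity indicates inactivation.
- Desalt the lysate. Restored activity points to a reversible inhibitor.

If inactivation holds up, immunoprecipitate GSTP1 for MS, searching cysteines for +146 Da (predicted benzimidazolyl thioether), +327 Da (disulfide, unreduced samples) and oxidation, alongside an open search. Try 10 and 30 µM too, since 100 µM far exceeds usual plasma levels.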